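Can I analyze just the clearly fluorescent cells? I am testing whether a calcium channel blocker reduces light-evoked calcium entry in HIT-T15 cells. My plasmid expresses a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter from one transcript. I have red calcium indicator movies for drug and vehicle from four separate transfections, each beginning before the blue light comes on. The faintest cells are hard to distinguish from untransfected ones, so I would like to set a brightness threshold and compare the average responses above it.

Yes, a threshold is reasonable here.

Favoring bright cells causes trouble when a STIM1 actuator has to work through endogenous Orai. In HIT-T15 given only the actuator, high expressers can respond more weakly than low expressers, so a threshold may discard the best cells. Your transcript also supplies human Orai1, which matches your human actuator. Cells making more actuator make more channel too, and responses become largely independent of brightness. You can go ahead with the ordinary analysis.

1. Set one reporter threshold comfortably above the background of untransfected cells. Apply it to drug and vehicle alike, using images acquired with the same settings.

2. Outline cells without looking at their responses, ideally with the treatment labels hidden. Exclude detached cells and those that saturate the detector by the same rules throughout. Keep cells that pass the threshold but do not respond, since that may be the drug's effect.

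3. Subtract background, then average the frames before blue light to obtain each cell's F0. As in any drug comparison, check whether treatment shifted this baseline, because it is your denominator.

4. Calculate (F − F0)/F0 at the same time after light onset for every cell. Around 100 seconds is a sensible start for the human actuator. Adjust it from the vehicle time course, then hold it fixed.

5. Average the cells within each condition for each transfection. This gives you four pairs of values, and those pairs are your independent replicates.

6. Plot the pairs and report the mean difference between drug and vehicle with its confidence interval. A two-sided paired t-test is suitable if the conditions were run side by side.

In your methods, give the threshold and describe the result as the blocker's effect on light-evoked calcium signals in cells expressing added Orai1.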